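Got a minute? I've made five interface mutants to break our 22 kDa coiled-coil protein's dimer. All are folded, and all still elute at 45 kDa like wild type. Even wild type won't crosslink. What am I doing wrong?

Your protein may well be a monomer already. Elongated proteins readily elute at twice their true mass against globular standards, which would explain both the unchanged mutants and the failed crosslinking.

1. Run wild type on SEC-MALS, using about 100 µL at 2 to 5 mg/mL, before making more mutants. It will give 22 or 44 kDa regardless of shape. A value in between suggests a mixture, so vary the concentration to test for equilibrium. Analytical ultracentrifugation also works, but 22 kDa is too small for most mass photometers.
2. If it is dimeric, check the crosslinking chemistry. Tris quenches BS3 and glutaraldehyde, so use HEPES, fresh reagent and a known dimer as a control. Try EDC if lysines are scarce.
3. A real dimer could also survive single substitutions, so then combine mutations or put charged residues at central a and d heptad positions. If there is a cysteine, first rule out a disulfide link by SDS-PAGE with and without reductant.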